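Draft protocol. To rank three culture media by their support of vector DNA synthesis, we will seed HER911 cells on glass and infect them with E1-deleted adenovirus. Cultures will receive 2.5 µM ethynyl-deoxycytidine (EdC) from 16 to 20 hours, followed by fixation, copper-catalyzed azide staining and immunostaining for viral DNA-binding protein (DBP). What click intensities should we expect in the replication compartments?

Comments. The readout equates brightness with synthesis, yet between the two lies the cell's processing of an artificial building block. Wherever a tracer needs such processing, a cell that does it badly looks idle, however busy it is.

That is the position with EdC in HER911. Although it labels adenoviral DNA in A549 cells, it fails in this line and in HEK293 while the virus goes on replicating. Selective nucleoside kinases are the probable, though unproven, reason. Expect clear DBP compartments with click signal near background in every medium, so that all three seem equally poor and any real difference is lost.

Both nucleoside and stain need replacing:

1. Pulse with 50 µM 5-vinyl-2′-deoxyuridine (VdU) over the same 16 to 20 hours.
2. Fix in 3% paraformaldehyde for 15 minutes, quench, permeabilize, and stain DBP with a far-red secondary.
3. Apply fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for 4 hours at 37°C. Its intercalation into DNA speeds the reaction, so do not substitute a conventional tetrazine dye, which is likely to show nothing.
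4. Before ranking media, confirm that signal coincides with DBP and exceeds that of infected cells given probe without VdU.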